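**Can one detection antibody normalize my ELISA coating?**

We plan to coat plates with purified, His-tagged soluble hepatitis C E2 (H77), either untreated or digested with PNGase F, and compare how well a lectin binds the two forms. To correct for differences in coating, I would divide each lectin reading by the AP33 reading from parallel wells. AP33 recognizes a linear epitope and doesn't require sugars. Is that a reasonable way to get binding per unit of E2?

**Best answer**

An ELISA reading arises from two things together: how much antigen stays on the plastic, and how well the antibody recognizes it. Your ratio corrects for coating only if AP33 sees both forms equally well.

There is a specific reason to check that. On reducing Western blots, AP33 detects untreated and EndoH-treated soluble H77 E2 but gives nothing after PNGase F, while the protein remains visible by Coomassie. Conversion of Asn-417 to aspartate beside the epitope could be responsible, though poor transfer hasn't been excluded. Whether the loss carries over to ELISA is an open question. If it does, your denominator will be too small and will inflate the apparent lectin binding to digested E2.

I would start by adapting the blot controls to your plate:

1. Prepare untreated, mock-digested and PNGase F-treated E2 from one stock. Give the mock the same buffer and incubation, since these can affect coating.
2. Confirm digestion on a reducing Coomassie gel. Full digestion takes E2 from around 65 to 35 kDa. Run the enzyme alone too, because it lands at about the same place as the product.
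3. Coat two matching dilution series of each sample, and include buffer-only and enzyme-only wells.
4. Develop one series with AP33 and the other with anti-His.
5. For each antibody, subtract background and divide the digested signal by the mock signal, using dilutions below saturation.

If only the AP33 ratio collapses, E2 is on the plate and AP33 is failing to report it. If both ratios fall together, look first at coating or recovery. If both stay near one, AP33 is suitable under your conditions.

Run that plate before the lectin experiment, with anti-His as your first candidate for normalization, and use AP33 only if it tracks the tag.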